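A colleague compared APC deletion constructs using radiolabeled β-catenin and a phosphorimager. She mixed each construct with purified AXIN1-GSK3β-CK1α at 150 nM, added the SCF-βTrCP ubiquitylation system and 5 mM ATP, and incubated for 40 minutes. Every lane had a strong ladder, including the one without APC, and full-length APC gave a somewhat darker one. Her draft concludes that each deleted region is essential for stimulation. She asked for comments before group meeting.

Running all the enzymes flat out is customary, but here it leaves too little room to see partial function. The AXIN1 complex is already converting much of the substrate unaided. Whenever that baseline reaches half, even perfect APC can only double it. Her deletions could therefore retain substantial activity.

She should repeat the series with a submaximal dose of the GSK3 inhibitor CHIR-99021 in each tube. Although it is tempting to regard this compound as an off switch, low-micromolar amounts competing against 5 mM ATP merely slow phosphorylation, especially where APC is missing. About 5 µM for 30 minutes should separate full-length APC from baseline by something like sixfold.

That optimum is only loosely established. She can locate her own by testing 0 to 20 µM at equal DMSO, keeping the baseline quantifiable and some substrate unused.

For each lane, she should divide counts above the di-ubiquitylated band by total counts. Rescaling those fractions so that no APC equals zero and full-length equals one, across three independent repeats, will show which deletions retain activity.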